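Cells packed with the receptor P2Y1 can show no response to a saturating dose of its agonist. The assay measures recruitment of a partner protein, arrestin, and so many receptors are spontaneously active that recruitment is high beforehand. Using less receptor DNA reveals the response. In general, slight unprompted activity, multiplied over enough molecules, can conceal a working switch.

Exercise.

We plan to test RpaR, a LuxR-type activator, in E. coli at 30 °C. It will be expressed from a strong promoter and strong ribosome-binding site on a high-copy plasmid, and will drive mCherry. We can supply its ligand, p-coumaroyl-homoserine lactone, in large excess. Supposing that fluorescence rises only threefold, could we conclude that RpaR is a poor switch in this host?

Solution. The design judges a protein's responsiveness while making a great deal of it, which tends to lift the resting signal and shrink the response. RpaR corresponds to the receptor, and mCherry production to arrestin recruitment. We should suspect that the ratio understates RpaR, and that we might discard a good sensor.

The analogy cannot tell us what happens to the maximum. For the related activator BjaR, however, cutting translation about a hundredfold both lowers leak sharply and raises induced output. The first cost is a higher EC50, the concentration giving half the response, which plentiful ligand makes affordable.

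Rebuild with BBa_B0033, a ribosome-binding site nominally 1% as strong as BBa_B0034, leaving mCherry translation unchanged. Run full dose responses on both versions, comparing baselines and plateaus separately. If surplus RpaR is responsible, the baseline should fall and the ratio widen. Judge the switch at ten to twenty times its new EC50.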